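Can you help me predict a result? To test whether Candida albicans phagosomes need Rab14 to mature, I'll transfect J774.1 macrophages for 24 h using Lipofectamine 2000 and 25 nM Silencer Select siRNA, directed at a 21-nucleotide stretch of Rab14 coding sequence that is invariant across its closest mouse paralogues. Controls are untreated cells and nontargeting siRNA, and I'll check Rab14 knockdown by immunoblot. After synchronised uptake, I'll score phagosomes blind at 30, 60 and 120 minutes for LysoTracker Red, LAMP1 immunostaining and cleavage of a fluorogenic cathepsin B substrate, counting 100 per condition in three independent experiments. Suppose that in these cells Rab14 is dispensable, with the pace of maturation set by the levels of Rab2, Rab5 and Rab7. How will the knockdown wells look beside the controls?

The knockdown wells will probably mature more slowly than both controls, even though Rab14 is dispensable. Expect fewer phagosomes positive for LysoTracker, LAMP1 and cathepsin B activity, especially at 30 and 60 minutes, possibly catching up by 120.

Rab14's closest paralogues include Rab2 and Rab4, so an siRNA against an invariant stretch matches their transcripts perfectly too. Because Rab2 levels help set the pace, maturation will lag to the extent that Rab2 protein falls within 24 hours. Your blot would confirm Rab14 loss and invite the wrong conclusion.

Switch to two siRNAs against sequences unique to Rab14, and blot for Rab2 as well. Those wells should resemble the controls.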